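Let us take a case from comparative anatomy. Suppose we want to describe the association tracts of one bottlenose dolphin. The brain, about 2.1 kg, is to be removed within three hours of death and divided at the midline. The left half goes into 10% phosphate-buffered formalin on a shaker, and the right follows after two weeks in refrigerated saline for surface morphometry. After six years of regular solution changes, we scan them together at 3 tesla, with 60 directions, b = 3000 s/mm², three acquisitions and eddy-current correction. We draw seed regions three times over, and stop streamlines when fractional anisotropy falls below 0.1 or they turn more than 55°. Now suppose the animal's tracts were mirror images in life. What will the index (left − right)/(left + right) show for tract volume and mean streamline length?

Tractography follows water diffusing more freely along axons than across them, a difference that depends on intact membranes and myelin. Formalin preserves that structure in whatever state it finds it. Our left half begins fixing within hours, although its centre takes longer, while our right half spends two extra weeks unfixed. Refrigeration only slows autolysis, so over that time membranes break down, myelin loosens and the tissue takes up fluid.

Might six years of identical storage even things out? It cannot restore what was lost, and repeated scans and seeding will only measure the damage more precisely. We should expect lower anisotropy and less certain fibre directions on the right, where streamlines will meet the 0.1 threshold or the 55° limit sooner.

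The index will therefore most likely be positive for both volume and length, by an amount we cannot predict, although its true value is zero. We would see leftward dominance created by our handling. To compare the sides, we must fix both promptly and identically, and do the morphometry afterwards.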